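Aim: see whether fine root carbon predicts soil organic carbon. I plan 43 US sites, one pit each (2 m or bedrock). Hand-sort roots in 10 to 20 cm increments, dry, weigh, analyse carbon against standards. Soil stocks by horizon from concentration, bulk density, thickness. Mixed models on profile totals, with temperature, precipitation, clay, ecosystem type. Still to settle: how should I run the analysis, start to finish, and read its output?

The analysis starts with comparable stocks. Root carbon is dry mass times carbon fraction per unit ground area, using one diameter cutoff. Soil carbon is organic carbon concentration times fine-earth bulk density times thickness, corrected for stone volume. Carbonate must be excluded, since it can exceed organic carbon in dry subsoils and analytical standards will not reveal it.

Unequal pit depth could link the totals simply because deeper pits hold more of both. Fine roots concentrate near the surface, so this is probably modest, and refitting to a common depth will check it.

Pooling ecosystems matters more. With 43 points, a few cold, wet sites rich in both roots and soil carbon could create a slope that is absent elsewhere. Climate and ecosystem terms absorb some of this, but only the data can show how much remains.

In practice, build one row per site, plot the totals by ecosystem, log-transform skewed stocks and standardise the covariates. Fit soil carbon against root carbon, temperature, precipitation and clay, with ecosystem as a random intercept, or as a fixed factor if there are only a few types. Site cannot be a random effect with one total each. Check residuals, collinearity and influence, then refit without any extreme cluster, removing its sites together because they can mask one another. Test separate root slopes only for well-sampled ecosystems. Finally, compare leave-one-site-out prediction errors with and without roots. On log scales, a slope of 0.3 would mean about 23% more soil carbon per doubling of roots, with covariates held constant. A stable slope and lower prediction error support roots as a predictor, though not as a cause, while a wide interval spanning zero is inconclusive.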